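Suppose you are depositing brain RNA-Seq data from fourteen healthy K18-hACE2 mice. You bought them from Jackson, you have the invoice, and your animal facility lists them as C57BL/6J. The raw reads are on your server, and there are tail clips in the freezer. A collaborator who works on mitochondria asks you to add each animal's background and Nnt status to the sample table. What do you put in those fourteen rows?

You write "unknown" for Nnt until you have looked. Yes, C57BL/6J has the deletion. But these mice descend from a cross with SJL/J, which does not, and copying the label could make all fourteen rows wrong. Even backcrossing them yourself would not guarantee a uniform colony.

So test every mouse. The simplest route is a PCR on those tails that distinguishes both alleles.

You can also use the reads, though gene totals will mislead you because the deleted allele still makes RNA. Count read pairs with exact 31-base matches to retained exon 2 and deleted exon 9, taking both from a full-length transcript and checking the numbering. Good support for both means a carrier. What about no exon 9? Multiply the exon 2 count by the exon 9 to exon 2 ratio in comparable carriers, and halve it. If that comfortably exceeds five, call homozygous deletion. Otherwise, go to PCR.

Enter supplier and genotype separately. A carrier is not pure C57BL/6J, although this one gene cannot tell you which other strain contributed.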